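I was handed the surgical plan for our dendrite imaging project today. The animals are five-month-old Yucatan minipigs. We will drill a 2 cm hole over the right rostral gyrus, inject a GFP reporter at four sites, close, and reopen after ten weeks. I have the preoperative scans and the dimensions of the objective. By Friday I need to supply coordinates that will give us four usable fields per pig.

My instinct is to put one site in each quadrant, but that assumes the hole stays over the same cortex for ten weeks. These skulls will thicken and remodel while the brain tilts relative to them. I should expect the lateral pair to end up under bone.

I'll therefore put all four in the medial half, spaced front to back, clear of the sagittal sinus and its veins and with room for the objective. I can't quote a safe margin. The evidence is qualitative, and even the center is uncertain.

I also need the surface to survive reopening. I'll slide a clear PDMS disk 5–10 mm under the dural edges, glue it to the dura, and inject through it. A separate polypropylene ring will line the hole, with skin closed over everything.

I'll photograph the vessels and record each site's distance from the rim at both operations, so later pigs get a measured offset. If a site is missing at week ten, I'll follow its vessels to the rim, extend the hole laterally, resecure the disk, and check fluorescence before blaming the reporter.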